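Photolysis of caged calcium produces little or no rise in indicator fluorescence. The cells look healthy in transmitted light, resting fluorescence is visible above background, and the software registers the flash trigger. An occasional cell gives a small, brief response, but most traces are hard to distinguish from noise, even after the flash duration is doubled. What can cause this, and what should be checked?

My best bet is that too little UV reaches the cells, since a registered trigger doesn't prove light delivery. Flash a thin film of caged fluorescein at the sample plane, then add about 5 µM ionomycin to loaded cells in calcium-containing saline. Failure of the first test points to the optics, failure of the second to the indicator or detection, and passing both to the cage or timing.

- For weak UV, check the shutter, lamp or laser output, fiber, alignment and focus, and whether the objective and dichroic deliver your wavelength. NP-EGTA and DM-nitrophen work well near 350 nm but poorly at 405 nm. Responders clustered in one area suggest misalignment.
- There may be too little cage, or too little calcium bound to it. Empty cage recaptures released calcium, giving small, brief responses. In a pipette, try 2 mM NP-EGTA with 1 to 1.5 mM CaCl2 and no other chelator. With AM loading, try a fresh aliquot at 5 to 10 µM for 30 to 45 minutes, followed by 30 minutes in calcium-containing saline. DM-nitrophen also binds magnesium, so prefer NP-EGTA at physiological levels.
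- Acquisition may miss the peak, because a local transient can fade within tens of milliseconds. Use line scans or a small, fast region, and check how long the detector is blanked after the flash.
- The indicator may respond poorly, since visible resting fluorescence can come from dye trapped in organelles. Load fresh dye at room temperature and look for an even cytosolic signal.

If AM loading still fails with the optics verified, patch a few cells with a known mixture of cage, calcium and 100 µM Fluo-4 salt to remove the loading uncertainty.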